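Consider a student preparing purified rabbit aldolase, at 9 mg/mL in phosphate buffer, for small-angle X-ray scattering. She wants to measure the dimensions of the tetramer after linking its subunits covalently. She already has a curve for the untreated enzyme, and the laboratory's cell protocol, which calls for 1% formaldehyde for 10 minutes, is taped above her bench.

Scattering sums contributions from every particle, with large ones weighing disproportionately. Because 1% formaldehyde can aggregate purified protein within 10 minutes, that protocol risks inflating the measured size. She should instead use bis(sulfosuccinimidyl)suberate (BS³), which at 1-10 mM generally leaves curves unchanged for up to an hour. A good start is 1 mM for 30 minutes, quenched with 20-50 mM Tris, pH 8. If formaldehyde is unavoidable, 0.1% largely preserves shape for about 20 minutes. Few proteins have been examined, so she should reject any treatment that lifts low-angle intensity above her untreated curve.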